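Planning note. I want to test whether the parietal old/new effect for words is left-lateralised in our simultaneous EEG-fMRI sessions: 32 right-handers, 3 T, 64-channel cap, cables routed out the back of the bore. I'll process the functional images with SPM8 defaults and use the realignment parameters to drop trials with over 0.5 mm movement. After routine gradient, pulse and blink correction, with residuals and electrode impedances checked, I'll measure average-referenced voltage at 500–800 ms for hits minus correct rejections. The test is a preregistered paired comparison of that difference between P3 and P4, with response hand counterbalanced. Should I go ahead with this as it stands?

What I will actually read is a difference between two differences, so anything that misleads me has to depend on both memory condition and side of the head. The average reference cannot do that. Whatever it subtracts from P3 it also subtracts from P4, so even a noisy channel elsewhere on the cap drops out of my comparison.

The pulse artefact deserves longer, because at 3 T it is large and often has opposite polarity over the two hemispheres. But its residue would have to differ systematically between hits and correct rejections at 500–800 ms. Heartbeats are only loosely related to word onset, both trial types share the same cables and field, and I am checking residuals. Amplifier clipping would defeat the correction, but it would also be conspicuous in those checks. I expect extra noise here, with little bias.

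Then there is movement. SPM8 gives me one position estimate per volume, so my 0.5 mm threshold will pass brief twitches that still induce voltage. Button presses are the obvious source, and hits may be answered sooner than correct rejections. Counterbalancing the response hand should, however, cancel the hand-related asymmetry across participants, along with lateralised motor potentials. Realignment does nothing else for this test, so the other imaging defaults never touch my result.

Finally, are the two electrodes equally sensitive to the brain beneath them? Skull thickness, cortical folding and cap placement vary, and lying supine shifts the brain slightly backwards. That shift is roughly symmetric, and the individual differences should mostly average out over 32 people. Any small consistent anatomical bias would matter for locating generators, but I am asking about the lateralisation of a scalp effect, which these two sites measure directly.

I am fairly confident that none of these is large enough to manufacture or conceal the usual asymmetry. I will go ahead as preregistered and read a reliably larger difference at P3 as a left-lateralised parietal old/new effect.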